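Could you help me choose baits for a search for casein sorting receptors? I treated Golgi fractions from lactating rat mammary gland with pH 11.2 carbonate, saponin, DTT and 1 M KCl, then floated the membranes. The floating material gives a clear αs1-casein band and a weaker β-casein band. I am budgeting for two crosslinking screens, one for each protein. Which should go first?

Start with αs1-casein, but retest both before spending anything. Even your supplemented carbonate leaves luminal casein that can float with membranes.

Incubate fresh organelles for 30 minutes at 4°C in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin, with protease inhibitors. This opens them and disperses casein micelles. Pellet at 110,000 g for an hour, wash and refloat. Once the soluble marker protein disulfide isomerase is gone, choose whichever casein still floats. Expect β-casein to disappear while some αs1-casein remains.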